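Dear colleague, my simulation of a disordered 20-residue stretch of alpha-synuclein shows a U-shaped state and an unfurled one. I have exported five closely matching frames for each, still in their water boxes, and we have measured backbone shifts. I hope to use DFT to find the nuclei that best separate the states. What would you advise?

Replace all those waters with a dielectric continuum. Your absolute amide proton shifts will suffer, but similarly in both states. Keeping water adds frame-to-frame fluctuations that, with so few frames, can obscure most distinctions.

Begin with UCBShift-X, as cheap predictors often separate states at least as sharply. Examine every nucleus, whatever its type, and select those with |mean_A − mean_B| > 3.29√[(s_A² + s_B²)/2], using each state's standard deviation.

Experience elsewhere is limited and inconsistent, so please verify this by comparing both solvent treatments on a small fragment.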